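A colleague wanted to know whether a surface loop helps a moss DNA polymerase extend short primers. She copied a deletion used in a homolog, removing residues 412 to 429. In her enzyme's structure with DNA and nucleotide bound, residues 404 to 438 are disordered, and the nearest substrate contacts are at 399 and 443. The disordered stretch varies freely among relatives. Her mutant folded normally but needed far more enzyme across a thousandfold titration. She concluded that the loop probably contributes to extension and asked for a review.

Her reading is sound. A borrowed deletion misleads when it also removes an ordered hinge residue that contacts the substrate, because that single loss can explain the whole defect. Here, both cuts fall well inside the disordered, variable stretch, and the contacts at 399 and 443 remain. She has therefore already made an interior deletion, and there is no missing boundary contact to restore. Since the protein is folded and the titration shows a clear loss, she should report as planned that the loop probably contributes to extension of these primers.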